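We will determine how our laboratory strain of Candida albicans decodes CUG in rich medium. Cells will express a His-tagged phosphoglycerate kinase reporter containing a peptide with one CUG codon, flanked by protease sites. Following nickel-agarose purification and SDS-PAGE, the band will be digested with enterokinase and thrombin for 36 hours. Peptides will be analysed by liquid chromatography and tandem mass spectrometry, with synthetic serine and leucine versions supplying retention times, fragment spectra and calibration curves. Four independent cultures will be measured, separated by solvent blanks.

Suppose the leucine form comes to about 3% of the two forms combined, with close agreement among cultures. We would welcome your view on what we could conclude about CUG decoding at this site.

You could conclude that this CUG is decoded ambiguously in your strain in rich medium, with about 97% serine and 3% leucine among the two forms in the recovered reporter.

The synthetic standards establish each peptide's identity by retention time and fragmentation, while separate calibration curves correct for differences in ionisation. Solvent blanks guard against carryover, and agreement among four cultures shows that the proportion is reproducible.

Ordinary translation errors could also produce variant peptides, but they occur at roughly 0.001% to 0.1% per codon, and any particular substitution is usually only part of that total. Your leucine signal is about thirty times even the upper figure. Such background would also have to place leucine at this exact position to match the standard, so it cannot plausibly explain the result or materially shift the estimate.

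The finding fits the known biology of the Candida albicans CUG-reading tRNA, which is charged mainly with serine and occasionally with leucine. Reporting about 3% leucine incorporation at this site under these conditions is justified.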